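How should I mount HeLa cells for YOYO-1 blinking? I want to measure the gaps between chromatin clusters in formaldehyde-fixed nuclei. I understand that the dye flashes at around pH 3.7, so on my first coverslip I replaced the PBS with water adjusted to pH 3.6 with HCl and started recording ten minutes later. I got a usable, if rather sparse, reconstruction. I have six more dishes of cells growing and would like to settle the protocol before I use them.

Change how quickly you reach that pH. A sudden move into acid can shrink fixed nuclei by roughly 40% in volume within ten minutes, pulling your clusters together. You might expect swelling in nearly salt-free water, but they contract, for reasons not yet established. You also get high background, fast bleaching and few localizations. Reaching a similar pH over hours distorts much less.

1. Fix, permeabilize and RNase-treat the cells. Stain with about 12 nM YOYO-1 for 45–60 minutes so that dye reaches the nuclear center, then wash.
2. Seal them in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This removes oxygen and slowly makes gluconic acid. Mix it fresh, because aged buffer is already acidic. Pyranose oxidase will not work, as it does not acidify.
3. Wait three to five hours, following pH in a parallel preparation. It should pass below 4 around three hours and settle near 3.7 by five.
4. Record when fluorescence is down to roughly 20% of its starting level and isolated flashes appear under 1–2 kW/cm² near 490 nm.

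To check preservation, give one dish a 12-minute EdU pulse and attach a spectrally separate dye after fixation. Take 3D confocal stacks of the same nuclei before and after acidification, then compare volumes, nearest-neighbor distances between focus centroids, and focus counts. Expect to detect about 10% fewer foci afterward, so slightly longer distances do not demonstrate swelling. This check cannot vouch for the finest scales.

For your first coverslip, estimate the imaged volume as 0.6 times the PBS volume V. A count N then gives a density of N/(0.6 × V), about 1.7 times N/V, so say which volume you used. That factor rests on thin evidence from one cell line, and rescaling cannot be trusted to recover your gaps. Measure those on the new dishes.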